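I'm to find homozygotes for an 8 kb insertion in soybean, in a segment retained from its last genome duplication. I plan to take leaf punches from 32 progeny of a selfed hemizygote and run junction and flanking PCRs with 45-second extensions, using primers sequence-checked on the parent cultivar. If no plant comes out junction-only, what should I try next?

Before sowing more, I should ask what a flanking band proves. It gives me a length, in a sample containing related sequences, and anything else of that length will be taken for what I expect. Tubulin blots have this trouble: an unidentified protein runs between the tubulins and carries the same modification, making enzyme mutants that scarcely modify tubulin seem active.

My candidate impostor is the duplicate segment. In the parent, the perfect target could outcompete it, so the clean read doesn't reassure me. In a homozygote, both targets would be too long to copy, and the duplicate could take over. I'd score that plant hemizygous, and do so again in the next sowing. This happens in hexaploids, though with soybean's older duplicates it's only a suspicion.

So I'll align the two segments, then sequence the flanking product from my two-band plants. Consistent bases from the duplicate would mark probable homozygotes. I'd then move the primers' 3' ends onto distinguishing bases, and check that those plants lose the band while hemizygous siblings keep it. If instead a dozen or more carriers all read as target, I'll suspect an abnormal insertion and ask for another line.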